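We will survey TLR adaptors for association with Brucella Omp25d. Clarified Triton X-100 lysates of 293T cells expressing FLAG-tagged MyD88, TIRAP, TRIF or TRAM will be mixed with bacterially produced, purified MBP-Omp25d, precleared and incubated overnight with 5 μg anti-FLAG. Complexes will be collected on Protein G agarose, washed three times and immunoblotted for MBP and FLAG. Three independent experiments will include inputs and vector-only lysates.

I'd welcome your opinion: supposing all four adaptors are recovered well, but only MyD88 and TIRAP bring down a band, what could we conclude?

The first thing I would ask is whether the band reflects Omp25d or its MBP partner, since the blot detects the fusion. Sticking to the antibody or agarose would also appear in the vector-only, TRIF and TRAM samples, so if those are clean, that explanation is out. The same comparison argues against the fusion simply precipitating overnight. What remains is that MBP itself binds MyD88 and TIRAP while ignoring two other well-recovered TIR proteins. MBP is a soluble, generally inert carrier, so I think that unlikely, although your design does not formally exclude it. Equimolar MBP alone, prepared the same way, would settle it.

A more substantial limit is that these are whole lysates. MyD88 and TIRAP bind each other and assemble into larger complexes, so a host protein could bridge either to Omp25d. Bridging by the endogenous partner would probably be inefficient against so much overexpressed bait, but a sensitive blot needs little material. Two positives therefore need not mean two direct interactions.

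I would also consider the state of Omp25d. It is an outer membrane barrel protein, and MBP can keep such proteins soluble without their being properly folded. Exposed hydrophobic surfaces might favour adaptor assemblies. The two negatives argue against indiscriminate stickiness, but they do not show that the native protein presents the same surface.

You could conclude that MBP-Omp25d associates selectively with MyD88- and TIRAP-containing complexes in lysate, most likely through its Omp25d portion, with no detectable association with TRIF or TRAM under these conditions. That is a sound result for a survey. I would add the MBP-only lane before attributing it to Omp25d in print, then test direct binding with purified adaptors and a fusion checked for aggregation. Whether the association occurs during infection or alters signalling would remain open.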